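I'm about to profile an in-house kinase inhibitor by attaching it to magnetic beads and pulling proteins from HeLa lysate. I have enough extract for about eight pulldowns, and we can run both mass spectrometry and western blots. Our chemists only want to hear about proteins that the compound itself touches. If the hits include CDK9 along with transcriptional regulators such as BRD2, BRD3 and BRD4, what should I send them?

Send them all three BET proteins as putative direct binders, noting that indirect capture remains possible, and spend four pulldowns on separating the two routes.

Use one batch of extract. Put one portion on beads without ligand, and put three on compound beads after adding vehicle, saturating I-BET151 or MgATP, respectively. Probe each eluate for CDK9, BRD4 and BRD3. The pattern that supports direct contact has three parts: the BET signals exceed the blank, I-BET151 removes them but spares CDK9, and MgATP removes CDK9 but spares them.

It is tempting to strike off BRD4 because it partners CDK9. Yet a kinase inhibitor can bind a bromodomain itself, as LY294002 does, and the three BET proteins dominate LY294002 pulldowns from HL60 extracts. Whether your compound behaves similarly is unproven, even if all three appear, since BRD3 also associates with a CDK9-containing complex.

Keep them on the chemists' list meanwhile, and reclassify BRD4 as a CDK9 passenger if it resists I-BET151 and departs with CDK9 under a selective CDK9 inhibitor.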